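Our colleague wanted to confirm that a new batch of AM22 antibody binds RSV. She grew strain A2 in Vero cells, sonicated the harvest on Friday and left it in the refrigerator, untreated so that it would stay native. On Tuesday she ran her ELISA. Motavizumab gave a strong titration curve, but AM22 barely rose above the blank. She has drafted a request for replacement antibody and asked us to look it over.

Suspect the antigen first. AM22 needs prefusion F, which refolds irreversibly even in untreated virus. Sonication can leave little, and three refrigerated days remove nearly all of it. Motavizumab binds either conformation. She should check AM22 on stabilized prefusion protein, then harvest anew around 60 hours after infection, choosing the time with the highest calibrated AM22-to-motavizumab ratio. She should scrape and clarify cold, skip sonication and assay that day. For later use, she should fix fresh virus in about 0.05% formaldehyde for 12–24 hours at room temperature, confirming that both antibodies still bind.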